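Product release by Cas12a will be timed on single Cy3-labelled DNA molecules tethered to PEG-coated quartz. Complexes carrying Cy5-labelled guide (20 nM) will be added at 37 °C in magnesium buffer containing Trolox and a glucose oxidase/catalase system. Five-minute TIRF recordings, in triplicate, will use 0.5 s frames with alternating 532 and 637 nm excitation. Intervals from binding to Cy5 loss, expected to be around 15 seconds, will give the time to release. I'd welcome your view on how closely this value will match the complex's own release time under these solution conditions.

Let's put the competing clocks side by side. Release takes about 15 seconds, and Cy5 can also vanish by bleaching, so the observed rate is the sum of the two. With alternating 0.5 s frames, a typical event needs only about 15 red exposures. With Trolox and oxygen scavenging at ordinary powers, Cy5 should last roughly hundreds. A bleaching lifetime of 150 to 300 seconds would shorten our mean by about 5 to 10%, whereas halving it would require bleaching as fast as release. One-second sampling and a 300-second recording both accommodate the interval comfortably.

Does the buffer hold? Glucose oxidase makes gluconic acid, but consuming roughly 0.2 mM dissolved oxygen gives only submillimolar acid, against the usual tens of millimolar buffer. A substantial pH drop needs continued air entry, which is unlikely to matter over five minutes with fresh mix in a closed chamber.

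We also need to know which product carries the dye away. Cas12a releases the PAM-distal fragment while holding the PAM-proximal one. With the DNA anchored at its PAM-distal end, as this readout implies, that separation removes the Cy5 complex from the surface. The opposite tether would leave it bound far longer than the expected 15 seconds.

We should therefore get a close match to the complex's own binding-to-release time, probably within roughly 10% and slightly short. That interval includes R-loop formation and cleavage. Measuring Cy5 loss from stably bound, catalytically dead complexes under the same illumination gives us the small bleaching rate to subtract.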